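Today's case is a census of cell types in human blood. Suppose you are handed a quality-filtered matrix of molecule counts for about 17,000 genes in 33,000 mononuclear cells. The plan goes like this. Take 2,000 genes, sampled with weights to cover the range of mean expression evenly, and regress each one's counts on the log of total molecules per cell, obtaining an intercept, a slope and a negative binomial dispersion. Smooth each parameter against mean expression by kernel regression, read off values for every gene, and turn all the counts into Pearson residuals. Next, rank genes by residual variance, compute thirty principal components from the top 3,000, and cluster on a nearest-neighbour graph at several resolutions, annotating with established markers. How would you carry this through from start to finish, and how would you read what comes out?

Each count ends up as its departure from a depth-dependent expectation, divided by the expected standard deviation. Information could first be lost when only 2,000 genes are used to learn those expectations. However, they need only define three smooth curves, and the weighted sampling supports the sparsely populated high-expression end. Every gene still gets residuals from its own counts. Changing the census would require curve errors large enough to demote lineage markers, whose residual variances are often many times the background. Subsampling is likely only to swap marginal genes near rank 3,000, which contribute little to the leading components.

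Biological signal could next be absorbed into the depth term, because cell types differ in RNA content. Smoothing largely prevents this: a monocyte marker receives the parameters typical of genes of its abundance, so its cell-type pattern stays in the residuals. Finally, keeping thirty components may leave behind very rare or subtle states, but the main lineages dominate those components.

The plan can therefore proceed as written. Fit and smooth the parameters against log mean expression, excluding outlying fits, then compute residuals and clip them at about the square root of the cell number, roughly ±180, or more tightly if single cells dominate components. Select the 3,000 genes, compute the components, build a graph with about twenty neighbours, and cluster at resolutions from roughly 0.2 to 1.5. Expect T cells (CD3D, subdivided by IL7R, CCR7 and CD8A), NK cells (GNLY and NKG7 without CD3D), B cells (MS4A1), classical monocytes (CD14, LYZ) and nonclassical monocytes (FCGR3A, MS4A7), with small dendritic (FCER1A or LILRA4) and platelet (PPBP) groups. Read stable clusters with coherent markers as cell types, finer T cell splits as partly continuous states, and mixed-lineage clusters as possible doublets. Report proportions as fractions of the recovered mononuclear cells.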